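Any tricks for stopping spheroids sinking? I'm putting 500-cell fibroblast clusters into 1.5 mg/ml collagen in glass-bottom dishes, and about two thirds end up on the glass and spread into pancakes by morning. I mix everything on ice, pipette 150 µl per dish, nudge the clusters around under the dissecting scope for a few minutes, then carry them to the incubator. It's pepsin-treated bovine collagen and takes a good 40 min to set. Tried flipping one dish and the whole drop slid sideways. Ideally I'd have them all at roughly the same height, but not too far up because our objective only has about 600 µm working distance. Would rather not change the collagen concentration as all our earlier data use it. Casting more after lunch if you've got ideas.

Cast a thin collagen cushion first, so the clusters settle onto it at about the same height and can't sink to the glass.

1. Spread cell-free 1.5 mg/ml collagen right to the edge of the glass well. About 30 µl in a 14 mm well, or 60 µl in a 20 mm well, averages 200 µm deep, though the centre will be thinner.
2. Let it just set at 37°C, about 30 to 40 minutes, in a humid box so it doesn't dry.
3. Give the top collagen a head start of 5 to 10 minutes at room temperature, using it before it clouds. Add the clusters and pipette on enough to make 150 µl total.
4. Position them quickly, ideally on a 37°C stage, since time spent cold is time spent sinking. Incubate level for an hour without flipping, then add warm medium down the side.

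Check the first dish by focusing from the glass to the clusters, aiming for 150 to 300 µm, and adjust the cushion volume accordingly.

If they spread along the join tomorrow, shorten the cushion's setting time to about 20 minutes so the layers merge better. Warming can change fibre structure, so also cast a couple of cushioned dishes with your usual cold mix, and stick with that if it works.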